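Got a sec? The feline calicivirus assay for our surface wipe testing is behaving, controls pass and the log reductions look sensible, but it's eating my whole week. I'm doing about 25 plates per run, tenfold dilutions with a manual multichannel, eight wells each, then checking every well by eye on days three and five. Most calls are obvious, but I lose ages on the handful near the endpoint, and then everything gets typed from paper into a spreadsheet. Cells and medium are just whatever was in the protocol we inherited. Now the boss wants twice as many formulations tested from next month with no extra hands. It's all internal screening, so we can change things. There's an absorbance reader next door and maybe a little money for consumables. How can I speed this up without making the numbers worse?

I'd switch to one final crystal violet read on the absorbance reader, since FCV strips monolayers cleanly.

1. Check your old records. If day three calls match day five, finish then. Otherwise read only on day five.
2. Fix, stain with 0.1% crystal violet for 15 minutes, rinse, dry and read at 570 to 595 nm. Start with a cutoff of half the cell control signal.
3. Export into a Spearman-Kärber spreadsheet, inspecting only borderline wells.
4. Drop dilutions that never bracket the endpoint, keeping eight replicates. Spend any money on a repeating multichannel.

Keep the cytotoxicity and neutralization controls, because formulation damage also removes stain. Compare both readouts on the same plates for two or three runs, aiming for agreement within 0.3 log. If washing lifts healthy cells, try resazurin instead.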